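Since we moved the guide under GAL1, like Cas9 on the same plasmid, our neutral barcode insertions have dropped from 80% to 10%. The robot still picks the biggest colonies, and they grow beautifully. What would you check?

My best bet is that the robot is picking cells whose plasmid has recombined between the two GAL1 copies. This probably removes part of the editing machinery but spares the marker. Those cells grow unhindered, while Cas9 expression and break repair slow the rest, so correct clones can be small even with a neutral barcode.

Plate sparsely on selective galactose, wait four to five days at 30 °C, and genotype a dozen small, well-separated colonies alongside eight big ones. If the small ones edit better, reset the robot's size window, which might rescue this batch. PCR across the cassettes from the big colonies and your plasmid stock to look for deletions.

If the small ones fail too, check how the guide is processed. GAL1 makes a capped, polyadenylated Pol II transcript, which usually works poorly as a guide unless it is released by flanking ribozymes or tRNAs. If you only swapped the promoter, add hammerhead and HDV ribozymes and a Pol II terminator.

To test cutting, plate equal numbers of cells without donor on selective glucose and galactose, alongside the old construct. A working system should kill nearly everything on galactose, but recombinants can still form big colonies, so check the survivors' plasmids before blaming the guide. Deletions point to recombination, while intact plasmids with little killing point to the guide.

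The simplest fallback is to return to your old guide promoter, which removes the duplication, since inducible Cas9 already controls the timing. If leakiness prompted the change, keep cells on glucose until induction.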